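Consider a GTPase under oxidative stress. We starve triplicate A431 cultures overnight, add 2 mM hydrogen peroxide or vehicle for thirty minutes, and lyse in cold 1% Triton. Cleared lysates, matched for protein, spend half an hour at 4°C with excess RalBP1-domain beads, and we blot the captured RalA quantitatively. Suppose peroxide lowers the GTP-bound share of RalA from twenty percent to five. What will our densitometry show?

Your band reports how much RalA the RalBP1 domain retains. With excess beads, that follows total soluble RalA multiplied by its GTP-bound share. Matching protein does not strictly match RalA, so peroxide could distort the comparison through degradation or loss into the pellet. However, thirty minutes is short for substantial turnover, and hiding your decrease would take a fourfold rise in RalA. Mimicking it would take a 75 percent loss. Neither is likely, and an input blot would reveal both.

If no RalA were GTP-bound, you would see only faint background from GDP-bound protein sticking to the beads. That background could compress the difference slightly, but the domain strongly prefers the GTP form. Residual peroxide damaging the bait is also unlikely to matter, since removing the medium discards most of it and the bait is in excess.

Expect the peroxide band to be about one quarter as intense as the vehicle band, a fall of roughly 75 percent, after background subtraction and within the blot's linear range. Total RalA should be essentially unchanged. The densitometry gives that ratio, while recovering the absolute twenty and five percent would require calibration.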